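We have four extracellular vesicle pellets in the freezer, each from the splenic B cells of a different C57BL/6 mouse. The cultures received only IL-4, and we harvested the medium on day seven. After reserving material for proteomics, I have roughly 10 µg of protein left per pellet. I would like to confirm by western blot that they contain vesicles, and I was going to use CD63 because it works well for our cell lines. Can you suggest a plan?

Probe for CD9 in place of CD63. B-cell vesicles show different tetraspanins under different stimuli, and seven days of IL-4 alone gives dependable CD9 with unreliable CD63 and CD81. Strong CD81 comes with LPS, and strong CD63 with LPS plus IL-4, so a blank CD63 lane would not show that your isolation failed.

Run the 10 µg under non-reducing conditions and look at 22–27 kDa for a band clearly exceeding identically processed cell-free medium, since serum can contribute CD9. The pattern has not been widely replicated, so test a spare preparation first.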